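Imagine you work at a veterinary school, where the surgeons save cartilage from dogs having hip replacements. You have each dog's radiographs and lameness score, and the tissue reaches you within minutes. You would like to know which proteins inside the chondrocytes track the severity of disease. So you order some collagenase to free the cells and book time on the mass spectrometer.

Now, those cells will react to being freed, and you could mistake their reaction for arthritis. You might suggest working faster and inhibiting translation, but they'll go on signaling and degrading proteins. Do you need them alive? You don't, so fix the cartilage first. Write this down: use 0.1% paraformaldehyde for two hours at four degrees Celsius, then wash and digest. You can still collect the cells and measure roughly 7,000 proteins. Confirm it in dogs by splitting a few specimens. Fixing before digestion should leave far less HMOX1 than fixing afterward.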